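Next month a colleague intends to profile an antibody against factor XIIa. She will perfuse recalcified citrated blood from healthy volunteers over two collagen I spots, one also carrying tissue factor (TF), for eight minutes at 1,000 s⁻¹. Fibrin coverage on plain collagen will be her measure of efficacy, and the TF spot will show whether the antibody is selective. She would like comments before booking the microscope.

The TF spot cannot do the job she has given it. Under these conditions factor XIIa helps drive fibrin formation even on immobilised TF, so a perfectly selective antibody could fail her selectivity test. Her efficacy spot, meanwhile, barely clots. Corn trypsin inhibitor (CTI), which blocks factor XIIa, takes away considerably more fibrin from collagen/TF than from plain collagen.

This finding varies from one laboratory to another, so she should begin with a pilot. She should draw about three volunteers into citrate with and without CTI at 40 µg/mL and perfuse each sample in duplicate. For each spot, she should subtract coverage with CTI from untreated coverage, then see whether the TF spot's loss is greater by more than the duplicates differ.

Her antibody's behaviour is still unproven, so CTI should stay in as a reference, with both added at collection. She should report baselines and absolute losses, because percentages mislead near background. Unless the pilot goes the other way, I recommend making collagen/TF her main efficacy surface and dropping it as a selectivity control.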